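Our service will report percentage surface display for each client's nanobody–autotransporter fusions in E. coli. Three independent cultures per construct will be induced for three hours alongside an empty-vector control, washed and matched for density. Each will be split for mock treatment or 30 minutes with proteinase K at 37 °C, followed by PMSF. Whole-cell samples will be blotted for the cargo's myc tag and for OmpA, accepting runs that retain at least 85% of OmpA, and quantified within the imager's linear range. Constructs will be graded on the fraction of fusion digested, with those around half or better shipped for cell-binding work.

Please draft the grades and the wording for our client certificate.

The weak point is the step from fraction digested to percentage displayed. OmpA is a sensible integrity control, because its periplasmic domain becomes vulnerable when the outer membrane leaks. It should also reveal digestion continuing after lysis. However, it speaks for the fusion only if both proteins are spread similarly across the cells. Essentially every cell makes OmpA, whereas an induced, burdensome fusion may be concentrated in a minority, and those cells are the likeliest to leak. If a tenth of the cells were permeable and held half the fusion, a construct could pass both thresholds with no display at all. I cannot tell how often that would happen, but varied client constructs make it a credible risk, and replicate cultures would simply reproduce it.

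The protease resistance of folded nanobodies worries me less, since the flexible myc tag should be readily removed. That does mean a misfolded nanobody, or a stalled one with its tag exposed, can score as well as a functional one. Saturation and unequal loading are already reasonably handled.

I would add anti-myc flow cytometry of unfixed cells with a membrane-impermeant dye before shipping, and rename the reported quantity. Grade A would mean at least 70% digested, B from 50% to below 70%, and C below 50%, as provisional service thresholds. Ship A and B only when dye-excluding cells stain clearly above empty vector, and otherwise mark them unconfirmed. Runs failing the OmpA criterion receive no grade.

The certificate could read: "Proteinase K treatment of whole cells removed X% of the myc-tagged fusion signal (mean of three cultures, SD Y), with Z% of OmpA retained, giving grade G. Surface myc was detected on W% of membrane-intact cells. These results describe tag accessibility under the test conditions and do not establish nanobody folding, copies per cell or antigen binding."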